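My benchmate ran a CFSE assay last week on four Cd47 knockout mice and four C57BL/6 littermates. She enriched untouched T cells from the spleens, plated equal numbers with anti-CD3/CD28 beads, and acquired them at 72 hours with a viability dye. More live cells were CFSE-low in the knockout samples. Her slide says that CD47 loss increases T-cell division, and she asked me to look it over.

Her live gate cannot establish which cells divided. Kits relying on CD49b, CD11b and B220 miss immature NK cells that lack those markers. Knockout spleens supply more of them, and they proliferate alongside stimulated T cells, especially when they lack CD47.

She should repeat the experiment, staining both genotypes for CD3, CD4, CD8 and NK1.1 before CFSE labeling and at harvest. She should compare CD3−CD4−CD8−NK1.1+ frequencies, then score division within NK1.1-negative CD4+ and CD8+ cells. How much carryover distorts such results is uncertain, so her slide should show gated and ungated values together.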